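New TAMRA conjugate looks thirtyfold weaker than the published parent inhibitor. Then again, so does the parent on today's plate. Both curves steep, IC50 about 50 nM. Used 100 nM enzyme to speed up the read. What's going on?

You're almost certainly titrating the enzyme. With 100 nM enzyme, it takes about 50 nM inhibitor to occupy half of it, however tightly it binds. That explains the steep curves and matching IC50s. The conjugate could still be weaker than the parent, but this plate can't tell you.

- Rerun both with about 0.2 to 0.5 nM enzyme, comfortably below the published value of roughly 2 nM. Include 0.01% Tween-20 or 0.1 mg/mL BSA to limit losses to plastic.

- Preincubate for 30 minutes with a threefold series from 1 µM down to about 20 pM.

- Recover signal by reading longer, staying under about 10% substrate conversion. Match the published substrate concentration, and include conjugate-only wells if TAMRA could affect your readout.

To confirm you're clear of the limit, double the enzyme and check that the IC50 barely moves.

If the signal is too weak, use the lowest workable enzyme concentration and fit with the Morrison equation, or switch to a more sensitive substrate. Keep today's data, since it doubles as a rough active-site titration and suggests your enzyme is close to fully active.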